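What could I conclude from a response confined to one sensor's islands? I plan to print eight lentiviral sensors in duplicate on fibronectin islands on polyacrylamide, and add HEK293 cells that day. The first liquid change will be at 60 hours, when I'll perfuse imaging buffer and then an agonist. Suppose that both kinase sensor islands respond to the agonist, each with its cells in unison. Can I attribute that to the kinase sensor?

Best answer: Flow over an attached layer raises the question of whether things are still where they began. Macrophages on embryonic brain surfaces, for example, get displaced during tissue preparation and seem to have been floating. Similarly, rinsing a printed array just before or after seeding can mix constructs between islands, perhaps by shifting vector or barely attached cells.

That trouble needs a fresh array, however. Yours will have had 60 hours in its seeding medium, and established arrays tolerate medium exchange and perfusion. You also finish before the fragile mounds of day four.

So yes, attribute the response to the sensor printed there. Perfuse as planned, average each island's trace, and report the agreeing duplicates.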